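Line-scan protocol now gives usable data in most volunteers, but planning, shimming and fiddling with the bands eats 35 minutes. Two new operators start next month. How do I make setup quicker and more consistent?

Save one fixed protocol and move the planning out of the session. Around 15 minutes is a reasonable target.

- Choose the target beforehand on an existing anatomical scan, then transfer it with automatic alignment or registration.
- Fix band thickness and gap, and link the bands to the slice if possible, so everything moves together.
- Use a standard shim box and transmit calibration, with two shim passes at most.
- Finish with one phase-encoded image, using limits for strip width and signal leakage taken from your good sessions.

Put this on a one-page checklist with good and bad screenshots, and a rule to switch to a backup target after one failed retry. Have each newcomer practise on a phantom, then do three supervised volunteers, timing each step to see what still drags.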